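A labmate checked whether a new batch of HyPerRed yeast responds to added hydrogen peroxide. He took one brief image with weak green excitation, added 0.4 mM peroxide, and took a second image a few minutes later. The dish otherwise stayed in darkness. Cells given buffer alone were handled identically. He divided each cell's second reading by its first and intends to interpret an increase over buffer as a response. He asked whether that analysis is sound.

The analysis is sound. Raw HyPerRed fluorescence becomes misleading when minutes of continuous blue light bleach it enough to hide oxidation, and it must then be divided by an equally illuminated, peroxide-insensitive C199S control. These cells received just two weak exposures with darkness between them, so there is no appreciable bleaching to correct.

He should go ahead with F(after)/F(before) and compare the treated cells with the buffer group. A working sensor should brighten, by no more than about twofold, and he can report that directly as a relative response.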